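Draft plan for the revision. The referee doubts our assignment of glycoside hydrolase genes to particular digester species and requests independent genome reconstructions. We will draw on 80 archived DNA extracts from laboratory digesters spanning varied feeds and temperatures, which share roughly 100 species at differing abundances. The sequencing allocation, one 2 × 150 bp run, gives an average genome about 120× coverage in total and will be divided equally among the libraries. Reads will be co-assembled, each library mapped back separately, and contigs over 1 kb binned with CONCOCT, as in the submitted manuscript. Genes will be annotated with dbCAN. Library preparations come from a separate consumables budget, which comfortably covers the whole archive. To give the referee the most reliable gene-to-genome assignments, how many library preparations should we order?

Ordering all 80 is attractive because CONCOCT separates genomes partly by how their coverage varies among samples, and the preparations are affordable. However, each additional library also takes reads from the others. Co-assembly is little affected, since the pooled depth remains about 120×. Index misassignment is normally too slight to decide the matter, and although more digesters could introduce more strain variation, nothing stated establishes that.

The stronger constraint is how well coverage can be measured on short contigs. At 120×, a 1 kb contig receives about 400 read pairs in total. Across 80 libraries, that is five pairs per library, with Poisson noise of about 45%. Across 30, it is about 13 pairs, with noise near 27%. A species at one fifth of average abundance would supply only one pair per library in the 80-library design, leaving many zeros.

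More samples could compensate for noisier individual measurements, and a method that modelled the counts directly would lose little by spreading them thinly. CONCOCT, however, adds a pseudocount, takes logarithms of normalised coverage and fits Gaussian clusters after reducing the dimensions. With very low counts, the profiles increasingly reflect sampling noise and the pseudocount, while extra libraries tend to add dimensions that must be fitted. The risk is that short contigs and rarer genomes are split or misplaced, although results differ between laboratories on whether spreading reads thinly reduces accuracy. Sequence composition offers limited rescue because it is also noisy at 1 kb, and dbCAN cannot correct a gene placed in the wrong bin. Those individual placements are exactly what the referee doubts.

Very few libraries would fail differently, since species with similar responses to feed and temperature would have indistinguishable profiles. A few dozen contrasting samples should nevertheless provide ample variation to distinguish roughly 100 shared species, with diminishing returns beyond that.

The order should be for 30 libraries, chosen to span the feeds and temperatures, giving an average genome about 4× coverage in each. Confidence is moderate that this will give more reliable assignments than all 80, and lower on the exact optimum, which probably lies within a broad range of about 20 to 40.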